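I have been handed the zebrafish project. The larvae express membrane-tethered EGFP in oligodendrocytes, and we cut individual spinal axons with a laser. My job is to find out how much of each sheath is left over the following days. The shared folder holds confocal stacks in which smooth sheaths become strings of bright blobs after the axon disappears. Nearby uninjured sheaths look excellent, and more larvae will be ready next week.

Before adding up blobs, I need to know what lies between them. In mouse cortex, sheaths without axons can retain thin, dim links that show up with two-photon excitation but can escape confocal detection. If that happens here, I would be scoring surviving membrane as lost. The beautiful neighbors offer no reassurance, since only affected sheaths would develop the dim stretches.

I will therefore follow the new larvae by two-photon at 920 nm from baseline onward. First I will adjust power, averaging, and threshold on sheaths that have already lost their axons. When tracing, I will turn up the contrast and step through each apparent gap slice by slice. Blobs plus links count as one sheath. Only shortened ends and empty gaps over about 1.5 µm, a working cutoff, get subtracted. Percent remaining is 100 × current length / baseline length.

The mouse evidence is qualitative, and transparent larvae may behave differently. I will image injured and healthy sheaths in both modes at one sitting, looking for a confocal shortfall unique to the injured ones. Meanwhile, the old stacks give likely lower bounds.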